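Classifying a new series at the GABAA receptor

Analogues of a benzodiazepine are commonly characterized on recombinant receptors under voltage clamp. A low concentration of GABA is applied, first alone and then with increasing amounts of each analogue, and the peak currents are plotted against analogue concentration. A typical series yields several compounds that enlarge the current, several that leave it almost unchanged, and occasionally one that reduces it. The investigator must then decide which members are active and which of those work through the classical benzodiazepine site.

These plots show only net effects. An unchanged current can mean no binding, silent binding, or potentiation at the classical site offset by inhibition elsewhere. Reserving the antagonist flumazenil for active compounds misses the last possibility, so the apparently inactive ones need it too, especially those with a 4′ halogen on the pendant phenyl ring.

1. For every flat or inhibitory compound, record full curves from about 1 to 3000 nM, with and without 3 µM flumazenil. Screen clear potentiators with flumazenil near their EC50 and EC80, extending to full curves if activity remains.
2. Use GABA near EC10 and pre-apply the compound and flumazenil. Verify that flumazenil abolishes diazepam potentiation. Change cells when washout is poor.
3. Calculate two ratios at each concentration, correcting both against time-matched controls so that rundown cannot pass for inhibition:

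   A = I(GABA + compound) / I(GABA)

   B = I(GABA + flumazenil + compound) / I(GABA + flumazenil)

4. Obtain at least four independent experiments. Accept inhibition if it depends on concentration and the confidence interval of its plateau excludes 1.

The crucial pattern is a flat A with a falling B. Blocking the classical site has removed the potentiation, and the current may now drop by about a third. Report no net modulation alone, with inhibition unmasked by flumazenil, consistent with opposing actions.

A rising A with B at 1 assigns potentiation to the classical site. If both rise, add more flumazenil, which should suppress the response if the compound was merely outcompeting it. Similar falls in both indicate inhibition independent of the site. If both are flat, report no detectable modulation under these conditions, and test for silent binding by diazepam competition. Used alone, that test could mistake inhibition for antagonism.

Cancellation remains an inference from limited evidence at α1β2γ2 receptors, and the inhibitory site is unknown. Check it on receptors lacking a benzodiazepine site, where inhibition should appear without flumazenil.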